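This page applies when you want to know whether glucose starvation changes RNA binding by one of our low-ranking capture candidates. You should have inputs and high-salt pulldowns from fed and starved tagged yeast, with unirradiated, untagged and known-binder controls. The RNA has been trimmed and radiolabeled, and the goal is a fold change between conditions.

1. Align full-length phosphorimages with long tag exposures of the same membrane before drawing quantification boxes. A box at the predicted size misses any minor binding form that runs elsewhere.

2. Keep bands where tag and UV-dependent label coincide and the untagged lane is empty. Label alone could be another protein's.

3. Consult the unirradiated lane, and titrate RNase if the tag band is missing there, because attached RNA can shift a protein. A band that is present may still have formed after lysis.

4. Test both extracts for cleavage, especially when bands run fast. Let lysate stand, compare protease inhibitor treatments and swap the tagged end. Starvation can raise protease levels, so fragments could mimic an induced subpopulation. Report none until this is excluded.

5. Calculate (radioactivity − background)/unsaturated tag signal for each species, then divide starved by fed. Report each form's input share too, since its abundance can change while its score stays constant. If capture rises, the responsible form and its label should rise together.

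6. Record a blank main band as "no label detected," because inefficient labeling can conceal binding.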